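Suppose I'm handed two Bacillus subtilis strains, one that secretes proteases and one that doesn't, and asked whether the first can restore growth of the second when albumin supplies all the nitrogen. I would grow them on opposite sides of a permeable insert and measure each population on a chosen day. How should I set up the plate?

I'd give producers the large well and non-producers the insert, at equal density, aiming for about 20% non-producers overall. Placement looks arbitrary, but non-producers lower endpoint yield, and at around 80% they can stall both strains and hide a real rescue. Whether that means delay or permanent loss is unresolved. Since results vary across labs, with some mixtures recovering or outgrowing pure producers, I'd also check several ratios at two albumin levels. My plate will start with producers in the majority, and I'll follow each mixture to its plateau before reporting lost yield.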